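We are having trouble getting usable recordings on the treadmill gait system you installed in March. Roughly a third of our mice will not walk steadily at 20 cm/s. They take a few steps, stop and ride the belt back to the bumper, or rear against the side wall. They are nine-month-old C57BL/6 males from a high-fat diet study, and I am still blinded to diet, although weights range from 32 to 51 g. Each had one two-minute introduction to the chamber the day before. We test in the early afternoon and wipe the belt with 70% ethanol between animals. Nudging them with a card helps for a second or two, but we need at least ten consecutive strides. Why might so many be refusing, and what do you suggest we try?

Most likely, 20 cm/s is too fast for older, heavy mice after so little training. One short introduction rarely teaches steady walking, and testing during their sleep period doesn't help. Plot refusal against weight, which won't require the diet codes. If the heaviest fail most, dropping them would bias your study.

Give every mouse three to five daily sessions, with two minutes on the stationary belt followed by several 20 to 30 second bouts, starting at 5 to 8 cm/s and building gradually. Rest them a minute between bouts. Then record everyone at the fastest speed nearly all can manage, probably 12 to 15 cm/s. Ten strides take only about four seconds, so start the camera first and keep the best stretch.

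Test early in the dark phase if possible, after 30 minutes in the room. Let the ethanol dry fully, as a wet, pungent belt puts mice off. Go easy on the card, and stop the belt while they are walking well so that riding back doesn't earn a rest.

If light mice refuse just as often, suspect fear or odour. Check persistent refusers for sore feet or stiff joints, and allow three attempts before trying another day. If they still won't walk, record that as an outcome and consider a free-walking runway for the whole cohort.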